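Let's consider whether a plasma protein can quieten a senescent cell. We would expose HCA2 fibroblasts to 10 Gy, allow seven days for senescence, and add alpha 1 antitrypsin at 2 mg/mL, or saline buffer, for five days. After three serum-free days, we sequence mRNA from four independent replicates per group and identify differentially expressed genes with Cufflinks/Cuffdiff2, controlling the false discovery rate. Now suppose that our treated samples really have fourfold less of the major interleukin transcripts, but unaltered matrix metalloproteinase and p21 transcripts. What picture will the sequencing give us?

If you ended up with the wrong picture despite clean libraries and consistent replicates, I would look first at the analysis, since every sample passes through the same software. Cuffdiff2 models variance differently from DESeq2 or edgeR, and their gene lists do differ. However, the disagreements mostly involve small changes, sparse counts and ambiguous isoforms. IL6 and CXCL8 are normally well expressed in irradiated senescent fibroblasts, and a fourfold fall across four replicates is far from borderline. Losing it would take replicate scatter approaching the effect itself, which is unlikely in parallel cultures of one strain.

Working further back, normalisation could mislead you because sequencing measures relative abundance. Removing interleukin reads makes everything else look slightly more abundant. Yet those transcripts would have to make up about two thirds of the library to create an apparent doubling elsewhere. They are probably a few percent at most, and the default median-based scaling resists that distortion anyway.

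The three serum-free days could also allow a response to fade if the protein is withdrawn, with no control revealing it. Your premise settles that, though, because the fourfold difference is present in the samples being sequenced.

You should see the major interleukins significantly reduced, with log2 fold changes near −2, while the matrix metalloproteinases and CDKN1A (p21) sit near zero. Weakly expressed interleukins may miss significance. That picture indicates selective damping of the inflammatory part of the secretory phenotype, with no sign from p21 that the arrest has been reversed.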